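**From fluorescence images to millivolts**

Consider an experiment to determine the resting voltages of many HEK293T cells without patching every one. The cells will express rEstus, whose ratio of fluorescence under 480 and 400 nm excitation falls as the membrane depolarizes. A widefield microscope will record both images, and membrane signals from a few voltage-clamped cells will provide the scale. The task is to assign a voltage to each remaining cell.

Begin with the choice of pixels. Averaging over a cell that looks clean at 480 nm takes in internal spots that are bright at 400 nm. The ratio drops, and the cell appears more depolarized than it is. By calculation, a tenth more F400 moves a true −50 mV to roughly −40 mV, although the size of the error in real cells is unknown.

Trace the cell boundary and view the trace over both images. Remove portions that touch spots or where the sensor is poorly localized to the membrane. Measure the surviving pixels at both wavelengths to obtain

R = (F480 − background480)/(F400 − background400).

The denominator is faint, so its background must be measured accurately.

Analyze the clamped cells by the same rules, on the same microscope, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] for the maximum Rmax, range ΔR, midpoint Vhalf and slope factor k. For each unpatched cell whose ratio lies clear of both plateaus, assign the voltage V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].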